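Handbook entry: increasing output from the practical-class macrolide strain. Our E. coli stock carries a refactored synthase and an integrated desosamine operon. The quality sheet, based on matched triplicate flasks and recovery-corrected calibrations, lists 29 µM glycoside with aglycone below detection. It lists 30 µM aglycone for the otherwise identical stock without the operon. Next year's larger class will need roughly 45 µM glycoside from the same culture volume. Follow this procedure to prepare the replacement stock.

1. Read the two titres together. Calculate R by adding glycoside and residual aglycone, in molar units, and dividing by the aglycone from the stock without the operon. This matters because sugar genes can cut polyketide output drastically while leaving no free aglycone. When R is far below one, removing competition for the TDP-sugar precursor comes first. Our R is 29/30, or about 0.97, so that loss is absent and ordinary synthase work is the right course.

2. Keep the present host and operon. There is almost no suppressed output to win back, so rebuilding sugar metabolism now would probably repay little effort.

3. Introduce an editing thioesterase at several expression levels. It clears stalled intermediates from the synthase, but too much can be counterproductive. Plan for a modest gain, perhaps half as much again.

4. Restore the native docking domains in a separate construct. These guide transfer between synthase subunits, and testing the change alone shows whether it helps. Evidence for the size of either gain is limited, so rely on your own measurements.

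5. Grow every candidate beside its parent in biological triplicate. Small improvements are easily confused with variation between flasks.

6. Calibrate the two compounds separately and confirm extraction recovery. The amino sugar changes both ionization and partitioning, so raw peak areas cannot be compared directly.

7. Select on absolute glycoside titre, then combine the helpful changes and retest. Percentage conversion does not tell you how much material the class will receive.

8. Recalculate R using the improved synthase in both backgrounds. A faster synthase could change the balance, so also look for newly accumulating aglycone. If R remains near one, conversion is complete and the titre meets the target, freeze the new stock and update its quality sheet.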